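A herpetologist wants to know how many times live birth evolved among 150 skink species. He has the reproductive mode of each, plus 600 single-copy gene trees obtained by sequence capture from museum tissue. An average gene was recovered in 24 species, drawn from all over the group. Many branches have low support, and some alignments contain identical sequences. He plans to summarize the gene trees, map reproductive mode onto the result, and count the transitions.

**1. What must he establish before counting origins?**

He needs a dependable species tree, since one misplaced live-bearing lineage can add or erase an origin. The right method depends on how many species each gene lacks and where they belong. His missing fraction is 1 − 24/150 = 84%, and the absences are scattered.

Hybrid weighted ASTRAL, which discounts doubtful quartets, would be the choice with scattered losses up to about 60%. By 80%, however, it can be less accurate than unweighted ASTRAL-III, even when gene trees are noisy. Between those levels he would compare the two. Had each locus been limited to a clade, he would prefer support-weighted ASTRID.

**2. How should he build the tree?**

He should run Asteroid, unweighted ASTER and ASTRAL-III, expecting Asteroid usually to be the most accurate. The input should be the original gene trees, because adding supports can arbitrarily resolve polytomies among his identical sequences. ASTRAL-III ignores supports, and weak branches need not be collapsed.

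After any filtering, he should recalculate the missing fraction. Above 90%, ASTRAL-III can drop well behind ASTER, which is largely remedied by adding Asteroid's splits to its search. ASTRID offers a quick extra comparison, but it needs imputation switched on and deserves caution at this sparsity.

**3. How can he tell whether the count is secure?**

He should flag conflicting clades, map reproductive mode onto all three trees, and report the range of counts. Evidence for the reversal is narrow, its cause is unknown, and it does not directly rank Asteroid or unweighted ASTER against weighted methods. If the count depends on the program, he can simulate genes on a plausible skink tree, delete sequences to match his gaps, and re-estimate gene trees and supports. Comparing Robinson–Foulds errors across paired replicates then shows which method suits his data.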